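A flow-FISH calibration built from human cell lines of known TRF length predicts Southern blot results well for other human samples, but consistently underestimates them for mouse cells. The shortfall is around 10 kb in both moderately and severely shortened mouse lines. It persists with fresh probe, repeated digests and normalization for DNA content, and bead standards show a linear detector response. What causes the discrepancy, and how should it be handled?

The likeliest cause is extra subtelomeric DNA in the mouse restriction fragments. Flow-FISH measures telomeric repeats, whereas a terminal restriction fragment (TRF) also includes everything back to the nearest cut site. A human calibration builds in the human flanking contribution, typically 2 to 4 kb. Mouse ends can carry much longer stretches lacking those sites, particularly in the satellite DNA beside the short-arm telomeres.

The constant shortfall is the main clue. A difference in hybridization efficiency would give an error proportional to length, and repeating a digest cannot remove DNA that has no sites. The blot is therefore probably overstating mouse repeat length.

To confirm and correct this:

1. Plot TRF length against normalized fluorescence separately for each species, ideally with five or more lines each. Parallel lines about 10 kb apart support a flanking offset. Different slopes suggest an additional staining or normalization problem.
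2. Measure three or four mouse lines and a human control by long-read telomere sequencing. This is the most direct test, since reads with enough flanking sequence show both the repeat tract and the nearest restriction site. A different enzyme cocktail is a cheaper check, although only a downward shift is informative.
3. Recalibrate flow-FISH against the sequenced repeat lengths, and include frozen aliquots of a short and a long reference in every run. If sequencing is unavailable, run mouse samples of one background and widely varying lengths on one gel, loaded equally by fluorometry after digestion. Fit mean TRF against total lane signal, and the intercept at zero signal estimates the average flank. Check linearity and repeat on a second gel, then subtract it before calibrating. Human lines need their own offset.
4. Account for chromosome number. Normal mouse cells have 80 ends and human cells 92 in a roughly similar amount of DNA, and cultured lines can depart from those ratios.

Adding 10 kb is a reasonable interim way to predict blot results for these lines, but recheck it for any new strain or enzyme combination. For biological comparisons between species, use repeat length. The distinction matters most in the severely shortened lines, where a reassuring 15 kb fragment may contain only a few kilobases of telomere. Prefer sequencing for those, since the offset's uncertainty can rival the remaining length.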